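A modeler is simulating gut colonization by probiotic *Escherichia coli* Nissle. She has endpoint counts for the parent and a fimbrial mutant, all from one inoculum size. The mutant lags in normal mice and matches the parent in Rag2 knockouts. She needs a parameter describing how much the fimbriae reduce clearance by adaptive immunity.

The natural first attempt assigns the whole gap to immunity. But suppose burden equals min(K, aD), where K is capacity, D is dose and a is yield per inoculated cell. If both strains reach K in knockouts, their gap vanishes however much their yields differ. Lowering D exposes that difference.

This ceiling is hypothetical, so test doses at least tenfold lower, keeping parent colonization reliable. At each dose shared by both hosts, calculate G = mean log10 parent burden − mean log10 mutant burden. Fit the parameter to G(normal) − G(knockout) where burdens have not plateaued.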